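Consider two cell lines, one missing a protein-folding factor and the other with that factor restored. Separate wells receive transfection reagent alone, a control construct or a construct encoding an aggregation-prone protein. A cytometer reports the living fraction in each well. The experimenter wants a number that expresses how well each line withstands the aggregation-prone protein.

Model survival as successive factors: r for reagent exposure, e for expressing a construct, and m for the test protein's additional harm. Then V(reagent) = r, V(control) = r × e, and V(test) = r × e × m.

Dividing test by control leaves only m. Yet defective proteostasis can lower e, and rescue can restore it, so both changes cancel unseen.

Instead, calculate V(control) / V(reagent) = e and V(test) / V(reagent) = e × m within each line, and report both. The test-to-control ratio represents the whole cost only when e is near one in every line.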